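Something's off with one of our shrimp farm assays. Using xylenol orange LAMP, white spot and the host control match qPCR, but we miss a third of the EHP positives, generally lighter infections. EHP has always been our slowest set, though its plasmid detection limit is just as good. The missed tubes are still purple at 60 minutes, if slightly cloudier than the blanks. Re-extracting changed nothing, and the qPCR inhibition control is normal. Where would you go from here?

I'd work on EHP reaction yield and the readout. The cloudiness is probably magnesium pyrophosphate, suggesting that the missed tubes amplify but make too little acid to turn xylenol orange, which needs the pH to fall below about 6.7. A slow set can manage that on clean plasmid yet fall short in shrimp extract.

Rerun several misses for 75 and 90 minutes alongside qPCR-negative shrimp, and confirm product by fluorescence or a gel run well away from setup. If only the misses turn yellow, validate the longer incubation. If there is product but little colour, try these in order:

- Speed up the set with both loop primers at 0.4 to 0.8 µM, fresh FIP/BIP at 1.6 µM and a 61 to 67 °C gradient.
- Reduce buffering by eluting in water and minimising Tris from primers and enzyme. A qPCR inhibition control won't reveal this effect.
- Titrate xylenol orange from 0.03 to 0.12 mM on weak positives, since excess dye can obscure them.
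- Try phenol red or cresol red at 50 to 100 µM, since both turn after a smaller pH drop.

If there is no product, denature the DNA at 95 °C for five minutes and chill before adding it. Failing that, move to a faster primer set.

Find the revised assay's colour detection limit in negative shrimp spiked with EHP dilutions. Then check it on about 20 light infections and 20 negatives, and keep confirming EHP negatives by qPCR for stocking decisions until it passes.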